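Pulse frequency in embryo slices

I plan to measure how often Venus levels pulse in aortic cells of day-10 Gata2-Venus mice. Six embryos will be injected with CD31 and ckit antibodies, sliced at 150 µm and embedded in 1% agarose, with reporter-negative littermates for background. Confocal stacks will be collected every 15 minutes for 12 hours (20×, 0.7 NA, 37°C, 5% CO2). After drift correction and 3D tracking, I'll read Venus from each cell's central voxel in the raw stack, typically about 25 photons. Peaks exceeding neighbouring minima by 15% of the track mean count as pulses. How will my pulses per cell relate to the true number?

Could photon noise alone pass your pulse test? A count averaging 25 photons has a standard deviation of about 5, or 20% of the mean. Your threshold is only 3.75 photons, while the difference between successive readings has a standard deviation of about 7. In a 49-frame track from a perfectly steady cell, about a third of the points will be local maxima, and most will clear that threshold. That gives roughly ten or more false pulses per cell.

Venus matures and decays slowly enough that real pulses should span hours, allowing only a few per recording. Drift correction and reporter-negative littermates cannot remove this noise, because it comes from counting the signal photons themselves.

Instead, sum the signal over each segmented cell, since 100 similar voxels would cut shot noise to about 2%. Require peaks to last several frames, and set the threshold using fixed Venus-positive slices imaged at matching brightness.

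As planned, your count will greatly exceed the true number and will mostly measure noise, even in cells that never pulse.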